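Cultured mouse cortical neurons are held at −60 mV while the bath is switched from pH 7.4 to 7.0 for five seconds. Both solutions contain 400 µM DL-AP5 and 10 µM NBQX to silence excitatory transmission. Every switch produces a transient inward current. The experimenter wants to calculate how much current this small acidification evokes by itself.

The prefix DL means that half the AP5 is L-AP5, which, like glutamate, potentiates acid-sensing ion channel 1a (ASIC1a). Activation follows I/Imax = 1/[1 + 10^(n(pH − pH50))]. For illustration, take slope n = 3 and raise the midpoint pH50 from 6.7 to 6.8. Activation at pH 7.0 climbs from 0.11 to 0.20, so slight sensitization nearly doubles the answer.

Therefore, record again with 50 µM D-AP5 plus NBQX, matching pH within 0.02 units, and confirm that ASIC blockade abolishes the current. Keep that control in any oxygen-glucose deprivation follow-up, where even clean blockers can raise glutamate and worsen ASIC-dependent death.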